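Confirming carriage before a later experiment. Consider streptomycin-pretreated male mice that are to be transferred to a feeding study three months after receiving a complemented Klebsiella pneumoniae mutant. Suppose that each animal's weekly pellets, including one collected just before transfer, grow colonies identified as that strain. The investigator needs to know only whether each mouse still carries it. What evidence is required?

The pellet cultures are sufficient. Gut segments must be plated when feces are negative and a claim of clearance or internal rescue is at stake, since mice in this model can harbor the organism for months without detectable shedding. These animals, however, yield the identified strain repeatedly, right up to transfer. That establishes its presence, and no question is being asked about internal load or location. Necropsy would sacrifice the animals without changing the answer. Record the culture dates, classify the mice as carriers and proceed with the feeding study.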